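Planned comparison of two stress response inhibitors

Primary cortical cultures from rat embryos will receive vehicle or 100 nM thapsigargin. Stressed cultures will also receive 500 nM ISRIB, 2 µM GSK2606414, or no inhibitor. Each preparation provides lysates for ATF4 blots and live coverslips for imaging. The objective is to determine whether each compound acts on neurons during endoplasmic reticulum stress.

Activity will be assessed from both homopropargylglycine incorporation and nuclear ATF4 in MAP2-positive cells. Each will be reported as the fraction reversed, (stressed − stressed with inhibitor)/(stressed − vehicle). ATF4 alone could misclassify ISRIB, because both compounds should partly restore translation but only the PERK inhibitor should strongly suppress neuronal ATF4. Translational recovery with persistent ATF4 will count as selective activity, and the compounds will not be treated as equivalent. Because supporting data are few and laboratories differ, we will test this expectation, verifying the ISRIB stock in HEK293 cells.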